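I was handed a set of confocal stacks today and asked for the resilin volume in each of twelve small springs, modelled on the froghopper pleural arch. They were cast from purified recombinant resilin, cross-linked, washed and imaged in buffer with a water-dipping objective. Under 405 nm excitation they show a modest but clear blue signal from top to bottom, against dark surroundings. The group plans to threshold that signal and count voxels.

Before I count anything, I should ask what else could be blue. In a real arch from an adult froghopper or planthopper, chitinous cuticle also fluoresces blue at 405 nm, so a threshold tends to count some of it as resilin. For that job I would stain the resilin with Acridine Orange, image it at 488 nm, and keep the blue channel for cuticle.

These springs, however, were cast from purified protein. They contain no cuticle, and the only boundary I need is between resilin and buffer. The 405 nm line probably excites resilin inefficiently, which would explain the modest brightness, but the edges are clear at every depth. A stain would have nothing further to separate, so the group's plan is right.

I will set a threshold between the buffer and spring intensities, count the voxels above it, and multiply by the voxel volume. The objective matches the buffer, so the recorded z-spacing stands. Then I will repeat the count at slightly higher and lower thresholds and report each volume with that range.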